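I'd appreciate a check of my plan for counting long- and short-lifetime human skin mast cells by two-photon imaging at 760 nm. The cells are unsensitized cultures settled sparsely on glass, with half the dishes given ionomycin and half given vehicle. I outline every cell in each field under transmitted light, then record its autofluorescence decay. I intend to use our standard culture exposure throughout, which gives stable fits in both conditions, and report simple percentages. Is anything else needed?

Your plan is suitable. Lifetime percentages become biased when one group is too faint to be found or fitted. That is a real risk in living dermis, where long-lifetime mast cells are 2.5 to 3 times dimmer than short-lifetime ones and must be located by their own fluorescence. Your cells are unsensitized cultures outlined under transmitted light, so that reversal does not apply, and fluorescence plays no part in deciding which cells are counted. Go ahead as follows.

1. Keep your established safe power, exposure, detection band and binning for every dish. Image treated and vehicle dishes at the same interval after addition.
2. Outline the cells as you planned, and transfer the outlines to the lifetime images. Expect resting cells to be modestly brighter than those given ionomycin.
3. Fit two exponentials to each cell's decay. Calculate τm = (a1τ1 + a2τ2)/(a1 + a2), using the fitted amplitudes a and lifetimes τ. Apply your routine fit checks and record any failures.
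4. Plot the distribution of τm. Above 1,000 ps and below 800 ps are reasonable starting definitions, but check that they suit your cultures. Apply the same boundaries to both conditions, and list intermediate cells separately.
5. Divide the number in each group by the number of outlined cells in that dish. Compare treatment with vehicle across independent culture preparations, since cells sharing a dish are not independent replicates.
6. Report these percentages directly as lifetime groups. If you also want to claim degranulation, measure it with a separate assay.

You have no need to lengthen the exposure or search again for overlooked cells. Every cell is already on your list, and your usual settings provide enough photons to classify both groups.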